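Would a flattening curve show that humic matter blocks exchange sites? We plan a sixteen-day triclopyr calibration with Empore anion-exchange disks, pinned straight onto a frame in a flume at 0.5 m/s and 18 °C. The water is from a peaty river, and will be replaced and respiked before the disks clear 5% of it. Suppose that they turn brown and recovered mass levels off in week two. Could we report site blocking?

Best answer: Most people would first ask whether the flume is running out of herbicide, but renewal at 5% takes care of that.

The harder problem is that your evidence would come entirely from the samplers that have been exposed longest. When an unprotected device ages during a measurement, its physical decline is confounded with any slow chemistry you hope to see.

Bare Empore anion-exchange disks can start coming apart after roughly a week at that speed and temperature, just when your proposed blocking would appear. They do stain heavily, but the reason for the structural failure is unknown, and colour doesn't demonstrate competition for sites. An ordinary approach to equilibrium would flatten the curve as well. You could end up attributing to humics a plateau measured on disks you could barely process, and cleaning the extracts wouldn't undo the damage.

Keep bare exposures to about one to four days, for detection only. For sixteen days, put the disks behind 0.2 µm polyethersulfone membranes that have had an overnight methanol soak and a rinse, and record their state as each comes out. Even then, curvature wouldn't prove blocking, because a sound, covered disk can reach half its equilibrium load in six days. Fit M(t) = M∞(1 − exp(−kt)), calculate triclopyr's half-time as ln(2)/k, and take your sampling rate from the points up to that time.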